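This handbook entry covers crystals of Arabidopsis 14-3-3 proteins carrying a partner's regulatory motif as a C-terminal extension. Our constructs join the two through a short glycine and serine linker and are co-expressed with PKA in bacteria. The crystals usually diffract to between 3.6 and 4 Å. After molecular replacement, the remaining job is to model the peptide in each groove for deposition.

Do not simply copy a known complex. PKA can apparently phosphorylate a linker serine with arginines downstream, and this segment can bind backwards while filling the usual phosphate pocket. How often this happens is unknown.

1. List all tail serines and threonines, noting arginines two or three positions away on either side, because linker residues are candidates too.
2. Calculate peptide-free maps to avoid bias. An isolated peak may be sulfate.
3. Locate every nearby conserved C-terminal tryptophan, including symmetry mates, because tails often bind neighboring dimers.
4. Measure from each tryptophan to the bound residue, between alpha carbons. A residue n positions later reaches at most about 3.5 × n Å, so long distances exclude early candidates.
5. Most importantly, trace the connection and count its residues. A continuous path too short for the motif indicates a linker site, whereas proximity alone does not.
6. Refine feasible candidates identically in both directions, comparing omit density and geometry groove by groove, since occupants can differ. If they tie, deposit only backbone and phosphate, marked as ambiguous.
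7. Map phosphates by mass spectrometry, which shows modification but not binding. Test binding by replacing linker serines with alanine, and keep serine and threonine out of new linkers.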